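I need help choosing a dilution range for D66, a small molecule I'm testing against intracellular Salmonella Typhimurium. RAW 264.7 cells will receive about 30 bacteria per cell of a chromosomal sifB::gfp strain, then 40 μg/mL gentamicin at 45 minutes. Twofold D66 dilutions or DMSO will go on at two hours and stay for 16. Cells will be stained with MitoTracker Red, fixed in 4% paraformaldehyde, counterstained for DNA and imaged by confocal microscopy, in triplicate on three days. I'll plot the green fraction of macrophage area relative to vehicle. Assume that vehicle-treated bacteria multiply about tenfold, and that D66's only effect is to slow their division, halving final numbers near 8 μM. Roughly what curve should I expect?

Expect a falling sigmoid against log concentration, starting near 100% of vehicle, crossing 50% around 8 μM and flattening at roughly 10% if division stops completely. Nine twofold dilutions from 64 down to 0.25 μM should cover most of it, provided D66 stays soluble. Keep DMSO equal throughout.

The floor is above zero because slowing division leaves the original bacteria in place and still green. With tenfold growth in vehicle, those founders amount to about a tenth of the final signal. Halving the final number means fivefold growth, or about 2.3 doublings instead of 3.3. The steepness will have to come from your data, so fit both the slope and the lower plateau.

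A compound that dimmed sifB::gfp could mimic growth inhibition, but that would require an effect on reporter expression, and you have assumed that D66 affects only division. Green area should therefore follow bacterial load reasonably well, with some blurring where bacteria overlap, giving half the vehicle signal at roughly 8 μM.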